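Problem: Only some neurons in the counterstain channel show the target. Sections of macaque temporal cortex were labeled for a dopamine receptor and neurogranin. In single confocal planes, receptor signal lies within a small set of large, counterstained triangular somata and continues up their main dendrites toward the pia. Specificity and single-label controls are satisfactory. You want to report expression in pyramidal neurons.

Assessment: Sparse overlap is suspect when pyramidal identity rests on SMI-32, which also stains some large multipolar cells that may be interneurons. Your counterstain is neurogranin, a principal-cell marker, and the labeled cells have the matching shape. That source of confusion is absent.

Action: Proceed with normal scoring. Apply a fixed threshold above background, count the receptor-positive cells among the neurogranin-positive pyramidal neurons, and give the fraction by layer and animal. Report that a subset of pyramidal neurons expresses the receptor. No further identity stain is required.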